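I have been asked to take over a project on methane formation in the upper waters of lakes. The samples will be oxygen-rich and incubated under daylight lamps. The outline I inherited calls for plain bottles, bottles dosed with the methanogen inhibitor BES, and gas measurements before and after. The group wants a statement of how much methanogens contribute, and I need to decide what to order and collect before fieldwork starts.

I should budget for RNA and DNA work and base any claim about methanogens on it. BES may drive methane production up in this kind of water, even many-fold with no sign of active methanogens. What I get from control minus BES is eM − S: the inhibited fraction e times methanogenic production M, less the stimulated net production S. A zero could mean that two large terms cancelled, so proving that the inhibitor works would not rescue the outline.

First, I need starting and ending filters, above all from plain bottles, for mcrA and methanogen 16S rRNA genes and transcripts. With good detection limits, negative assays let me argue for a minor role. Expression and a drop under BES let me say that methanogens contribute, though not how much.

Second, I will cross BES with light and darkness, add bottles at roughly 500 µmol photons per square metre per second, and test sterile filtrate with and without BES for abiotic methane. If strong light mimics BES, I will suspect phototrophs, remembering that light also curbs oxidation.

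Third, I need enough bottles to sacrifice three per treatment at several times on day one, with oxygen readings. My slope tests will be two-sided, and longer series will get piecewise fits.

Fourth, I will scale transcripts to recA, following phnJ for methylphosphonate cleavage, pmoA for methane oxidation, and DPOR and COR for pigment synthesis. If BES raises the last two, it is probably affecting other organisms.

Fifth, I will save gas for carbon isotopes. Provided oxidation is negligible, concentrations C and isotope values δ give δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial) for each treatment. Even a value below −55‰ could come from the stimulated source.

The phototroph link is only correlational and cancellation is an inference, so I will treat the dark and filtered bottles as exploratory checks. I need several dates, since no constant correction will hold. If the molecular work fails, I will report just the net effect of BES.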